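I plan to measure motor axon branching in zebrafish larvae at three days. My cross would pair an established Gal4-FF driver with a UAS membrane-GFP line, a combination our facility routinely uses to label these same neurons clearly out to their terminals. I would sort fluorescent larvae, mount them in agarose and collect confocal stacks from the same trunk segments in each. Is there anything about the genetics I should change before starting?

Choosing Gal4-FF for its mildness is common practice, and it backfires in a new Tol2 fusion trap whose Gal4 has no start codon, where it yields far fewer lines than Gal4-VP16. Your experiment involves no search for new insertions. This driver already activates this very reporter in the neurons you want, well enough to show their terminals, so there is no reason to replace it or compare activators. Set up the cross, sort the labeled larvae, and image the matched segments with consistent settings. Keep your Gal4-FF driver.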